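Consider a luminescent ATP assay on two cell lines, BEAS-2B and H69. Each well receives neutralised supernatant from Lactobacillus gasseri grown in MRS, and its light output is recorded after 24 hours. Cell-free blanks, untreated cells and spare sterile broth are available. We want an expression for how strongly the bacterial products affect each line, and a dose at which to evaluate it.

Define viability as V = (treated − blank)/(untreated − blank). A dose d delivers both broth and bacterial products. If broth leaves a fraction B(d) of the signal, and the products independently leave P(d), then V = B × P. Hence P = V/B.

An error e in V becomes e/B in P. When B is 0.9, it barely grows. When B is 0.05, it grows twentyfold, and the ratio describes badly injured cells. A matched control therefore works only while B stays near one.

But B depends on the line. By MTT, it can reach one half at around 3% MRS in BEAS-2B and around 30% in H69. No customary dose can be assumed to suit both. Those estimates are thinly supported and need checking with ATP.

The procedure follows directly. Measure B with pH-matched sterile broth under your assay conditions, halving from 4% to 0.0625% and extending towards 40% for H69. Dilute supernatant likewise. Compare P between lines only where both have B of at least 0.9, which may require less than 1%.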